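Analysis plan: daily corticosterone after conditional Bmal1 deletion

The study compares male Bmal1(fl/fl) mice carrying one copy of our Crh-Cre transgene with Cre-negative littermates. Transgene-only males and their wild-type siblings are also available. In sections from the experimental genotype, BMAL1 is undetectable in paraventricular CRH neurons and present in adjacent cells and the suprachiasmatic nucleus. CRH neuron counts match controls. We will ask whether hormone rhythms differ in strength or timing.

The one-copy animals will be analyzed as knockouts. A second Cre copy is needed when one leaves the target protein in place, as can happen with Crh-IRES-Cre and floxed Bmal1, where normal hormone rhythms then give a false negative. Our sections show that the protein is already gone from the intended neurons. Doubling the transgene would add breeding and possible side effects without a clear benefit.

1. We will keep crossing Cre carriers to Cre-negative floxed partners, which yields about equal numbers of knockouts and littermate controls.
2. Transgene-only mice will be compared with their wild-type siblings to detect effects of Cre itself. Control genotypes will be combined only if they retain BMAL1 and show similar rhythms.
3. Animals will have seven days to settle into collection cages and one day in darkness. Feces will then be gathered every four hours for 72 hours, still in darkness, because a lighting schedule could drive the neurons and mask a defect.
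4. Relative amplitude will be computed per animal per day as mean corticosterone over circadian times 10–18 divided by mean corticosterone over 22–6. Circadian time 12 is subjective dusk.
5. Genotypes will be compared with the mouse as the experimental unit and days as repeated measures. Peak and trough concentrations will also be reported separately.
6. Daily peak times will be converted to angles, and their clustering assessed with Rayleigh tests. Individual traces will be shown so that dispersed peaks are not mistaken for absent rhythms.

A null result will be read as no detectable effect of verified deletion, within its confidence interval. A positive result will be attributed to Cre-expressing cells generally, since deletion is not confined to the paraventricular nucleus.

Experience with Cre dosage is inconsistent across laboratories. Anyone adapting this plan to another driver or floxed allele should repeat the co-staining.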